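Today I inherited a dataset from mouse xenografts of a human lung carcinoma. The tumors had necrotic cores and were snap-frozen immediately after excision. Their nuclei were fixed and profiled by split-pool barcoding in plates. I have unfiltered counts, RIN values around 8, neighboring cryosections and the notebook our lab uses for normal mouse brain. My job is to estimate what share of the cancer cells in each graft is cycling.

My estimate depends on which nuclei reach the denominator. The brain notebook rejects anything over 5% mitochondrial, since clean nuclei should carry almost none. These grafts, though, were dying inside the animal, which can raise that fraction whether barcoding happens in droplets or plates. I could lose most of a graft, including highly proliferative cells.

So I will set the ceiling near 50% of total UMIs, counting mitochondrial genes from both species, and log what 5%, 10% and 20% would remove. That ceiling is borrowed from sparse evidence in thyroid cancer, so I need to check it here.

After ambient correction, doublet removal and count floors suited to these libraries, I will cluster on SCTransform values with mitochondrial percentage regressed out. Any mitochondria-heavy cluster gets subdivided and examined for species, lineage, copy number and cycling genes.

I will also request cleaved caspase-3 staining, because isolation damage cannot explain death seen in a section. Identifiable populations with tissue support stay, and featureless low-complexity ones go. I will give cycling fractions both with and without the mitochondria-heavy nuclei.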